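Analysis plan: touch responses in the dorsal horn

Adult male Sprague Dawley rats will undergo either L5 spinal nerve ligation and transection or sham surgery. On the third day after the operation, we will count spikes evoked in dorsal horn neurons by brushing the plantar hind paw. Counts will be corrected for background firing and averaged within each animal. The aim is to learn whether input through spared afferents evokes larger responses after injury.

Attribution depends on timing. Transected rat L5 axons regrow past the ligature, restoring conduction from the sciatic nerve by two weeks and arriving at the paw by three to four. Recordings at those stages require proof of disconnection, or a fresh cut through the stump and all regrowth immediately beforehand.

Our recordings fall on day three, far too soon for axons to have grown the length of the hind limb. Neither precaution is needed. We will compare the animal means between groups and attribute brush-evoked input to spared afferents.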